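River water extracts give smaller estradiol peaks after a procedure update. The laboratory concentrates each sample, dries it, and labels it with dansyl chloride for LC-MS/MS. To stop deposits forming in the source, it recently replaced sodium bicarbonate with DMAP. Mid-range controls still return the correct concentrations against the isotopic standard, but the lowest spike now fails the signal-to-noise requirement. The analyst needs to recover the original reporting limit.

The likely cause is lower conversion. Dansylation with DMAP tends to yield only about two-thirds as much product as the buffer does. Controls still read correctly because the isotopic standard loses the same fraction.

To fix this, replace DMAP with quinuclidine free base dissolved in acetonitrile. Add it with dansyl chloride to the dry residue, in an amount sufficient to take up the HCl formed, and heat at 60 °C for 15 minutes. Adjust base concentration and time in replicate river water spikes until the peak stops growing.

Quinuclidine should restore the buffer's yield, but that expectation rests on little data. Verify it by derivatizing equal spikes both ways and desalting them alike. The absolute quinuclidine product area divided by the buffer product area should be close to one.

If peaks remain small, infuse preformed dansyl estradiol after the column while injecting a reaction blank. A dip at its retention time indicates suppression. Divert the base to waste and redetermine the reporting limit in matrix.

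Procedures using the activated aryl fluoride MPDNP-F can keep DMAP, which suits that reagent.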